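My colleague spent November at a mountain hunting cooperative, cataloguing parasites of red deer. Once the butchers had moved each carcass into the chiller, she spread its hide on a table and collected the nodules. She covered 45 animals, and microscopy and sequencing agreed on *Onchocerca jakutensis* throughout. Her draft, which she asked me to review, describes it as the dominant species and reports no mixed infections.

Her identifications are sound, but the evidence about dominance went into the chiller. When a deer is skinned, *O. flexuosa* nodules tend to stay in the fascia of the back muscles, while *O. jakutensis* nodules peel away with the hide. A doubly infected animal could easily appear singly infected on her table.

I recommended dropping both claims and stating that *O. flexuosa* could still be frequent. To settle the matter, she should pair new hides with their untrimmed carcasses, search the back and thigh fascia too, and identify worms from each surface.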